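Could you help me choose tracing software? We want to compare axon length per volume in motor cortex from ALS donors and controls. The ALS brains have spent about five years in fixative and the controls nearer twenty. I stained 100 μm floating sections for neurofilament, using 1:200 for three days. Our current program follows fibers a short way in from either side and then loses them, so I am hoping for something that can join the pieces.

Restain before changing software. Those gaps probably contain unlabeled axons, and unequal fixation could masquerade as a disease effect.

1. Pretreat spare sections with ultraviolet light for 18–24 hours to lower autofluorescence.
2. Most importantly, run three consecutive 72-hour incubations at 4 °C, each in fresh 1:200 primary. This often recovers deep labeling without retrieval or clearing.
3. Wash, then apply fresh secondary twice, for two hours each.
4. Evidence at 100 μm is limited, so confirm that the middle labels evenly in both groups, against no-primary controls. Then trace and compare lengths.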